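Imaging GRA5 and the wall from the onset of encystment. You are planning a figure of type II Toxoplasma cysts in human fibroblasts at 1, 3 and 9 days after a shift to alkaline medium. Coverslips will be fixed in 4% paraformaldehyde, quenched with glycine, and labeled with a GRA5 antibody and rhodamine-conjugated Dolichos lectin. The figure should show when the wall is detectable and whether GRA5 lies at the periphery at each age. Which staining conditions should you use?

A single detergent buffer used from block to final wash is customary, but it gives a false picture of GRA5 leaving the periphery. By day 9, Triton removes practically all peripheral staining, and even 0.01% saponin removes it from a substantial share of cysts.

Prepare two coverslips per age. Treat the first with 0.01% saponin for 10 minutes, and leave detergent out of everything that follows. It will retain peripheral GRA5 and show the day 9 wall. It will not show lectin staining on days 1 and 3, so do not date wall formation from it.

Incubate the second for 30 minutes at room temperature in 3% fetal bovine serum with detergent, and continue staining in that solution. For day 1, choose 0.2% Triton X-100, which exposes the wall to staining but dims the GRA5 rim. For days 3 and 9, choose 0.01% saponin. Examine the interior here too, as the first coverslip can conceivably miss a matrix pool.

Build the GRA5 row of the figure from the first coverslips and the early wall panels from the second.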